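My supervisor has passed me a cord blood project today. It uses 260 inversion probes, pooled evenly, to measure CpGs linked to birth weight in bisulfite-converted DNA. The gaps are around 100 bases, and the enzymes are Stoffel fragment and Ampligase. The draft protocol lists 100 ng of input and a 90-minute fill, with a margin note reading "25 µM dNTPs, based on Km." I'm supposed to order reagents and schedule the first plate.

That margin note catches my eye. Km tells me about speed, but in this capture chemistry generous dNTPs can shift the library toward insert-free products. I'll start at 5–50 nM, still ample for these gaps, and allow 16 hours at 50 °C.

Reports from other benches conflict, so before committing a plate I'll sequence fills at 5, 50 and 500 nM, at 50 and 53 °C. I want a high insert fraction first, then the widest target coverage. I should also warn my supervisor that only about 130 probes may prove usable.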